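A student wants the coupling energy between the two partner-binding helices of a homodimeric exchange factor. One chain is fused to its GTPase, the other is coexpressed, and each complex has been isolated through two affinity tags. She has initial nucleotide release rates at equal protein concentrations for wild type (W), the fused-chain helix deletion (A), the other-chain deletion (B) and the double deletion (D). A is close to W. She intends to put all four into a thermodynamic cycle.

Inserting these rates directly could produce a coupling energy of the wrong size or sign. The apparent coupling, G = RT ln[AB/(WD)], assumes that each rate belongs to one intact species.

Yet a helix outside the dimer interface can secure the assembly by binding the GTPase. Suppose its deletion from the fused chain makes a fraction f of complexes, at total concentration C, separate after purification. The departing chains are wild type and yield up to fC/2 homodimer. Then, approximately,

A = (1 − f)a + fr + t,

where a is the intact mutant's rate, r is the remnants' rate and t is any stimulation by liberated dimers. Thus A can approach W despite a small a. The error in G is RT ln(A/a), about 0.4 kcal/mol per twofold inflation at room temperature.

One rate cannot determine these unknowns, so f must be shown to be negligible. Examine all four constructs by size exclusion with multiangle light scattering under assay conditions. Calculate G only if each remains a single species of correct mass without exchanging subunits. The term t is inferred, and titrating wild-type dimer into the double deletion tests whether it could matter.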